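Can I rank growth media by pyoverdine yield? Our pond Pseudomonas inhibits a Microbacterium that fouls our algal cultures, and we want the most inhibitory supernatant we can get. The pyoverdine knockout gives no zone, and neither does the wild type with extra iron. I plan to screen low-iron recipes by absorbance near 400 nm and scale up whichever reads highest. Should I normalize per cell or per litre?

Results like yours arise whenever the inhibitor depends on the pyoverdine pathway, which both knockout and iron switch off. It could be another compound, so your highest-reading recipe might be inactive.

Before choosing units, test purified, HPLC-checked pyoverdine against Microbacterium on your original agar, at the concentrations your cultures reach. Also compare pyoverdine content with inhibition across several recipes, using that same agar. If pure material matches the supernatant's effect and activity follows it through purification and across media, rank per litre. Otherwise, rank by bioassay.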